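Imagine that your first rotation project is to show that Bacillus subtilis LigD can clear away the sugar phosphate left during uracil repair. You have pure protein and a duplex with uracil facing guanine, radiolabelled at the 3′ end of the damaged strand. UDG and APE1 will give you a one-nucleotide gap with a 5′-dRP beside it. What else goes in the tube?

Most people would add LigD and leave out metal and nucleotide, since a lyase needs neither. They would see no release, from perfectly good protein. On this substrate, LigD removes dRP detectably only when it can fill the gap. Even manganese by itself won't do. The likely explanation is that the upstream end must reach the downstream duplex, although lingering APE1 might be shielding the site.

So let it synthesise. Give 57 nM enzyme and 0.53 nM DNA both 0.64 mM MnCl₂ and 10 µM dCTP or CTP, for half an hour at 30°C. Then chill, protect the remaining dRP with 100 mM fresh sodium borohydride, and run a urea gel.

You should see something like half to two-thirds released, provided you remember that LigD is also a ligase. Some strands that lose dRP get sealed and run with uncut DNA, so count the increase over a no-LigD lane along with the unsealed product. When you write out that first reaction, put manganese and the matching nucleotide at the top.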